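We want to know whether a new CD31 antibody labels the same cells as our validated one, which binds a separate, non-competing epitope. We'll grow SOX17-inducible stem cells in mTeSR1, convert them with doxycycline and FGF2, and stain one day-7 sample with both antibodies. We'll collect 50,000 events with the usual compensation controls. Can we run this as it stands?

The obvious worry is that the antibodies will block each other, but your non-competing epitopes dispose of that.

You are also using material whose earlier feeding can linger into the assay. Haemophilus given little heme beforehand can later yield unreliable RNA, probably through exhausted reserves. Likewise, stem cells that haven't been adapted to albumin-free E8 may give only 50–65% CD31+CD34+ cells instead of about 90%, though the evidence is thin and the cause unknown.

That matters when the answer depends on how many cells convert. Yours depends on whether two labels agree on each cell, and a partly converted culture supplies plenty of positives and negatives for that. Keep your mTeSR1 stock, induce as planned, and plot one antibody against the other, looking for cells stained by only one.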